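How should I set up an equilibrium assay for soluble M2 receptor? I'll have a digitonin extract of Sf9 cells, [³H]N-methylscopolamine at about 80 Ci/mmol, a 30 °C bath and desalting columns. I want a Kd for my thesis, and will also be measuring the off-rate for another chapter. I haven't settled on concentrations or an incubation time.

The delicate part is deciding when a reaction has finished. The common shortcuts are to wait five dissociation half-lives or to stop when the curve first flattens. Both presume a steady climb toward a fixed limit. If sites fill quickly and then change character slowly, the first flat stretch can be a summit, and the off-rate may say nothing about the time still needed.

With your extract, that summit comes at about 20 minutes. A marked decline follows, seemingly because the sites become less avid. Even three hours leaves excess binding, so your thesis could report too tight a Kd, too many sites, or both.

Incubate for about 15 hours, even if your dissociation curve is a perfect single exponential. The decline ends at a nonzero plateau lasting from 9 to 21 hours, so don't treat it as ongoing receptor death. Spread your concentrations around an expected Kd of 10 nM, say from 0.3 to 300 nM. Beforehand, follow a low, middle and high concentration through the first hour and at 3, 6, 9, 15 and 21 hours, and confirm that each has leveled off by your chosen time.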